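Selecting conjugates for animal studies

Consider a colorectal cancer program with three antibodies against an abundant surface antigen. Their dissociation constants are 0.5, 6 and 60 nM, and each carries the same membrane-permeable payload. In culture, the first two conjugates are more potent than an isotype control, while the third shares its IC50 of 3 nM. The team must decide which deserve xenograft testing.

All three deserve it, provided that they are of good quality, internalize, and retain specific cell binding when titrated well above Kd.

A viability assay reveals targeting only below the concentration at which pinocytosis or free payload kills cells anyway. Setting C to the isotype IC50, occupancy is approximately C/(C + Kd), neglecting avidity. Here it is 86% for the tightest binder and 5% for the weakest, whose negative result is therefore uninformative. The ranking can reverse in animals, where tight binders tend to lodge near vessels and undergo faster target-mediated clearance.

Selection accordingly takes place in xenografts. Candidates and isotype are matched for drug loading and given at equimolar doses, descending about threefold until differences emerge. Tumors are measured for six to seven weeks to capture rebound. Circulating antibody is followed for three weeks or longer, and human IgG staining at 24–72 hours shows penetration. The lead is the tolerable conjugate with durable low-dose control.

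This reasoning rests on limited evidence and identifies no ideal Kd. It may fail with sparse antigens, blood cancers or payloads without bystander activity.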